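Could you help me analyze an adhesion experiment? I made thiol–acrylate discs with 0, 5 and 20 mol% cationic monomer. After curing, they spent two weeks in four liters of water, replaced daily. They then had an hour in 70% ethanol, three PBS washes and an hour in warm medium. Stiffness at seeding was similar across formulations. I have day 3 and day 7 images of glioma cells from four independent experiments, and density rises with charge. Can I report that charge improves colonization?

Yes, provided the usual analysis supports it. Charge can look misleadingly important when cured gels are only briefly rinsed, probably because residues suppress cells on neutral formulations. Your finished discs had two weeks of daily water changes, so that concern does not apply.

Average the fields and discs to obtain one live density per formulation, day and experiment. For each day, run an ANOVA on formulation with experiment as a block. Report each charged gel's difference from neutral with a confidence interval, and state the conclusion for your cells and medium.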